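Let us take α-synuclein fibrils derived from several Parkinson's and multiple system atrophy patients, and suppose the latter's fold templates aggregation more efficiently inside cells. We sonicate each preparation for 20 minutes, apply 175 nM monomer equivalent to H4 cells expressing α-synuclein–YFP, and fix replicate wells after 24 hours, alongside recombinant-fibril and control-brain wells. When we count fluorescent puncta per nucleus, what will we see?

Each punctum marks a place where the cell's α-synuclein–YFP has collected into an aggregate after a seed entered and recruited it. The count therefore depends on how many seeds get in and how well each templates growth. Dividing by nuclei corrects for differences in cell number.

Because 175 nM fixes the mass of protein and not the number of particles, we might wonder whether sonication leaves one fibril type in smaller, more numerous pieces. To erase or reverse the expected difference, the Parkinson's fibrils would have to yield enough extra particles, or enter cells so much more readily, to offset their poorer templating. However, long fibrils break much more easily than short ones, so prolonged sonication drives preparations towards similarly short fragments, roughly tens of nanometres to a hundred nanometres long. After the same 20-minute treatment, remaining differences should be modest, and we have no reason to think they favour the Parkinson's samples. They could alter the size of the gap, but are unlikely to change its direction.

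We should therefore see mostly diffuse fluorescence and few puncta in the control-brain wells, with the recombinant fibrils providing a positive reference whose strength depends on their own fold. Both patient groups should seed inclusions, with some variation between donors, and the multiple system atrophy fibrils will give more puncta per nucleus than the Parkinson's fibrils.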